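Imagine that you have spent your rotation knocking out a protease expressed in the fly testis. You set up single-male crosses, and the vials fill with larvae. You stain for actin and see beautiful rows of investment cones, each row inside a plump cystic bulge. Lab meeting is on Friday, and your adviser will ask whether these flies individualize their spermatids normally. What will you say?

Say that you don't know yet. Larvae tell you that some cysts worked. Cones tell you that the machinery moved, and it can move while leaving spermatids joined. You could see all of this with about half the cysts failing outright. We have too little evidence to say how common that is, so you have to look inside your own.

Take several males, two to four days old, with matched controls, and cross-section their testes for transmission electron microscopy. Choose mature cysts, because young ones are supposed to share cytoplasm. Look centrally for differentiated mitochondrial derivatives, the major one dark. It darkens a little early, so let the controls tell you how often you pick unfinished cysts.

Now make two columns in your notebook. In the first, record whether all 64 spermatids have their own membranes. In the second, record leftover cytoplasm, because wrapping can succeed while clearing fails. Work out both defective fractions for each male. You have earned the word "normal" when both match controls within a margin you chose beforehand.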